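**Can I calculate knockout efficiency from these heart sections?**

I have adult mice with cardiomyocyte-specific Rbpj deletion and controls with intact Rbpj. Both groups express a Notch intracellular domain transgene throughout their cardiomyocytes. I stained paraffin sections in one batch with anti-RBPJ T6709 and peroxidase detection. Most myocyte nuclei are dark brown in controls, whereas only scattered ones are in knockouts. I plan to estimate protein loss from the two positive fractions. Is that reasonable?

Brown nuclei arise with T6709 where RBPJ is present and, apparently, in its Notch-activated state. That causes trouble in ordinary resting adult heart, where Notch activity is low, controls look like knockouts, and a total-RBPJ antibody such as D10A4 is needed. Your cardiomyocytes express the Notch intracellular domain in both groups, however, and your dark control nuclei show that the protein is being detected. You can go ahead with the slides you have.

Score myocyte nuclei blind to genotype, using one threshold, and calculate loss as 1 − (knockout positive fraction ÷ control positive fraction). Dividing by the control value allows for nuclei that the stain misses. Report an estimate for each knockout mouse, along with the spread among animals. Pale non-myocytes need not mean that the stain failed, since your transgene is confined to myocytes.

Reports on this clone differ between labs, so look through every control heart as you count and confirm that the nuclear staining is consistent and clearly above a section stained without primary antibody.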